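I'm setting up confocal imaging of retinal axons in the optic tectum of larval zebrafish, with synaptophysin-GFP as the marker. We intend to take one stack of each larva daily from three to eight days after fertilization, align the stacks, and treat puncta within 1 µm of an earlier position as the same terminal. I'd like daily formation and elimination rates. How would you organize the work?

Test your 1 µm rule before collecting the series. In some developing mammalian axons, synaptophysin puncta move, split or merge within minutes, and even large ones can move. Your rule would read a relocation beyond 1 µm as an elimination plus a formation, so find out whether that happens in your larvae.

1. At three and eight days, record a stack every 30 seconds for 30 minutes, using 1 µm z-steps.

2. Run the rule on the opening and closing stacks, then watch what happened to every punctum it calls new or missing. Neighbors that shift together or flicker mean that alignment or detection needs fixing first.

3. If false turnover is negligible, repeat the test over several hours. If moves, splits or merges produce appreciable false turnover at either interval, the rule fails.

4. To measure net density, count the same volume daily with unchanged settings. Start with apparent diameters of 0.5–5 µm, and discard sessions in which the view is obscured or mean punctum intensity changes. Calculate D = count/volume, average days 3–5 for D₁ and 6–8 for D₂, and take 100 × (D₂ − D₁)/D₁. Plot fields individually before pooling. Equal formation and elimination will cancel in this measure.

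5. To describe individual puncta, track the movies in 3D. Call a step movement when it exceeds 0.1 µm/s, provided stationary jitter falls below that. Report the fraction moving during the first five minutes, using about 2.5 µm as a starting boundary between small and large. For movers, divide both path length and net displacement by movie duration. Calculate 100 × events/(puncta × minutes) once for splits and once for merges.

If the rule passes at both intervals, go ahead with your daily rates. If it fails, or you cannot obtain movies, report net density change.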